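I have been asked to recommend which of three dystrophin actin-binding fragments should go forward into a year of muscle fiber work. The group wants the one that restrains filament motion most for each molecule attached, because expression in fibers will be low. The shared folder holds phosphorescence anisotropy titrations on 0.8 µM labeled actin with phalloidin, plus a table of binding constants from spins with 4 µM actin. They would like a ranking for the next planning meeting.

Folders like this come about because each assay is run where it works best. Concentrated actin gives easily measured pellets, dilute actin suits the spectrometer, and someone later joins the two through Kd and Bmax. My ranking would rest on that join, yet those constants are only apparent and may not survive a fivefold dilution.

If one fragment really binds half of what I calculate, I will credit it with half its true effect per molecule and might discard our best candidate. More preparations would repeat the bias. I will correct for depletion, but neglecting that predicts too little binding in dilute actin, so the correction cannot cure predicting too much.

My first request is therefore new spins at 0.8 µM actin, with the same label, phalloidin, buffer and temperature as the titrations. I need all three fragments, because one behaving well cannot vouch for the others. A 250 µl sample will hold as much actin as 50 µl at 4 µM. I will cover every titration concentration, take bound molecules per protomer (v) solely from these spins, and draw the extrapolated curves on top to see whether our earlier impressions hold.

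Next I will convert the starting and final anisotropies using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))] and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 belongs to bare actin. I will read n as a rough count of protomers influenced, and claim cooperativity only if a line fits clearly worse. The ranking at low occupancy follows n(θ0 − θsat), though I will list both factors.

Before signing off, I want bundling checked by turbidity and FRET between separately labeled filaments, against a 20 mM MgCl2 positive control. FRET alone could overlook loose bundles.

The old constants may prove fine, since this failure is sparsely documented and unexplained. The overlays will tell me before we commit a year.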